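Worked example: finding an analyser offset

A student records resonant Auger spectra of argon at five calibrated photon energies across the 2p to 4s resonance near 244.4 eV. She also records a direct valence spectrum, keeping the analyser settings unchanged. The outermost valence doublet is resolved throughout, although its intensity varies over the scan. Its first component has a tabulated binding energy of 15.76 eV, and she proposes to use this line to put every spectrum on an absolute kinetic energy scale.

Her proposal is sound. The lowest ionisation feature can be a poor reference in molecules, where nuclear motion in the core-excited state redistributes vibrational intensity and may hide the origin. One must then compare bands and calibrate on the one whose envelope changes least. Argon, however, is an atom and has no vibrations. Resonance can alter the strength of its valence lines, but there is no progression whose members could be confused, so no search for a stable envelope is needed.

She should fit the doublet in each spectrum and take the component at higher kinetic energy as KE_ref. The correction is Δ = (hν − 15.76 eV) − KE_ref, which she adds to the entire kinetic energy axis. At a photon energy of 244.40 eV, for example, the corrected line must lie at 228.64 eV.

Because the analyser settings were unchanged, the five corrections should agree within measurement error. The final uncertainty comes mainly from the photon energy and the fitted line position.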